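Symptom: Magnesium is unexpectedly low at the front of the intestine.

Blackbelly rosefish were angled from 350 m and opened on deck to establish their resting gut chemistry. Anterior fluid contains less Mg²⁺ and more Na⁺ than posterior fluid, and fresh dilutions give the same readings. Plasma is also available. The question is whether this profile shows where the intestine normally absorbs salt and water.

Suspect mixing with seawater during the haul. Even without a swim bladder, a fish raised in minutes can apparently have water forced into its gut. This dilutes anterior Mg²⁺ and adds NaCl, producing a slope easily mistaken for absorption.

To screen for it, subtract each fish's plasma osmolality from its anterior value. Expect little difference at rest. A gap approaching 100 mOsm/kg supports intrusion.

To obtain the resting profile, collect again and transfer most fish directly to aerated seawater at habitat temperature, keeping a deck group for comparison. Provided they survive well, hold them quietly for about nine days to seven weeks. Use staggered dates to find a plateau, as the time required is uncertain. Finish with at least four days free of feeding and handling. Bleed, euthanise, record gut contents and collect cleared fluid by segment, identically in both groups. Test group, segment and their interaction, accounting for repeated measures.

Interpret absorption from the recovered fish, acknowledging that pressure also changed. Until then, the existing profile describes only freshly caught animals.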